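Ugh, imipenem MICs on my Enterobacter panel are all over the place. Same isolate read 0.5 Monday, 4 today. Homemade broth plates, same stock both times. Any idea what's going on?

Your imipenem has most likely degraded. It's unstable in solution, especially once diluted in broth, and an eightfold rise from the same stock fits that well. Normal variation is only about one doubling dilution either way.

Make fresh stock from powder, correcting for potency, at about 1 mg/mL in 0.01 M phosphate buffer, pH 7.2. Freeze single-use aliquots at minus 70°C or colder, and make plates in cation-adjusted Mueller-Hinton broth on the day you use them. Don't rely on the fridge or a minus 20 freezer, or refreeze leftovers.

The next suspect is inoculum, since a heavy one can push Enterobacter MICs up through AmpC. Aim for 5 × 10⁵ CFU/mL in the well. To check, dilute 10 µL from the freshly inoculated growth control into 10 mL saline and plate 100 µL, which should give about 50 colonies. Less likely is a mixed culture or resistant subpopulation, which often shows up as skipped wells. Restreak from the freezer, pick several colonies and read consistently at 16 to 20 hours.

One run should sort this out. Test old and fresh stock side by side, using the same suspension of your isolate, and include Pseudomonas aeruginosa ATCC 27853, which should read 1 to 4 mg/L. If both organisms read higher with the old stock, it's the drug. If both are high with fresh stock too, check the counts, then the powder and dilutions. If the control is fine and only your isolate jumps around, subculture the highest well with growth, confirm its identity and retest it. A gradient strip makes a handy independent check and may show resistant colonies inside the ellipse.

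If the stock is to blame, repeat the panel results that lack a passing control from the same day, including Monday's.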